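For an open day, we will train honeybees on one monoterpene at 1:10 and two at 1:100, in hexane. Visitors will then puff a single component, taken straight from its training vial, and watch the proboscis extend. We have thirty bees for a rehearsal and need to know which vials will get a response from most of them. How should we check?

Strong cues and a yes/no response can flatten real differences, because anything above threshold gets the same score. With blends like yours, weakly learnt components draw about as many responses as the dominant one, probably for that reason. Anyone ranking the memories should also test everything at 1:1000.

That only misleads if you infer memory strength from the counts, though. You are asking whether bees respond to the very solutions that visitors will use, and an extension driven by a weak memory serves perfectly well.

Test at the training concentrations. Present the three components unrewarded in random order, with a briefly rewarded blend trial between them, and count the responders. Use any vial that works on most bees, which may well be all three.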